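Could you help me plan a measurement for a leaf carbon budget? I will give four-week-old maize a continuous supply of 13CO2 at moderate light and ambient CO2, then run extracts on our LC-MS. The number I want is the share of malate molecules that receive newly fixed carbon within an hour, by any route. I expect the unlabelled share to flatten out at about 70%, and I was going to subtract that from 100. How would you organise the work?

Your calculation suits your question, because you are counting carbon that arrives by any route.

The difficulty comes when people read the same number as the malate active in the C4 cycle. Some maize malate labels much more slowly than aspartate, so at moderate light the plateau can be upwards of twice an early estimate. For that purpose, it is an upper bound. The default there is 100 minus the intercept of unlabelled malate (%) regressed on unlabelled aspartate (%) over 0–20 s, assuming matching labelling rates. Labs get different gaps, so check both estimates should you ever need that pool. In your budget, though, slowly labelled malate belongs in the total, and excluding it would undercount.

I would run it this way.

1. Let each leaf reach a steady assimilation rate, then switch to 13CO2 without changing the light, humidity or CO2 concentration.
2. Collect unlabelled controls and labelled samples at 30, 45 and 60 minutes, using several plants at each time. Quench them rapidly under the light.
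3. Measure all five malate isotopologues, from unlabelled m0 to fully labelled m4. Correct for natural isotope abundance, and confirm that your controls then read close to 100% m0.
4. For every sample, divide m0 by the sum of m0 through m4 and multiply by 100. Subtract this from 100 to obtain the percentage of molecules carrying at least one new carbon.
5. Plot the three times to see the plateau, and calculate the mean and confidence interval at 60 minutes, since that is the window your budget specifies.

A plateau of 70% unlabelled would mean that 30% of the leaf's malate holds carbon fixed during that hour. Go ahead with your subtraction, and report it as the share of malate labelled within one hour.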